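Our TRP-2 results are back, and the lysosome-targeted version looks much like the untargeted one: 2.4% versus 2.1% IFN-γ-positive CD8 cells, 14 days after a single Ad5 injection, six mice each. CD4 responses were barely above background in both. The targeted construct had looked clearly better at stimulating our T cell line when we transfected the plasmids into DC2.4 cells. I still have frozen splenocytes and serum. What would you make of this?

I'd read this as no detectable CD8 advantage under these conditions. With six mice each, 2.4% versus 2.1% is well within the usual scatter, and both are respectable responses to a self antigen.

Most likely, Ad5 already supplies enough antigen that better processing adds little, whereas presentation can be limiting in transfected DC2.4 cells. Much of the priming in vivo also comes through cross-presentation, which that assay doesn't model. And lysosomal targeting mainly helps class II presentation, so tolerance or a shortage of good helper epitopes could leave it little to improve. Check whether your T cell line is CD4 or CD8, and what you restimulated with: the minimal TRP-2 180-188 peptide won't reveal CD4 responses.

I'd thaw the splenocytes, rest them for a few hours and repeat the staining with overlapping 15-mers at 1 to 2 µg/ml each, adding TNF and IL-2. Titrate the CD8 peptide from 1 µM to 1 pM to compare avidity. Include a hexon pool, since similar vector responses would argue against unequal dosing. The serum is a lower priority, though more anti-TRP-2 IgG would hint at better help.

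If those match, try one experiment at tenfold and hundredfold lower doses, matched by infectious titre, with bleeds at days 14 and 60. If they still don't separate and only Ad5 in mice matters, keep the simpler construct. Dilution can miss an advantage, though, possibly because each transduced cell still makes ample antigen. So for wider use, compare them in a weaker format before dropping targeting, say 1.5 µg of mRNA in lipid nanoparticles as an intramuscular prime and boost, about ten mice each. Pilot the untargeted version for a measurable response. Keep targeting if it wins reproducibly, then test tumour protection.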